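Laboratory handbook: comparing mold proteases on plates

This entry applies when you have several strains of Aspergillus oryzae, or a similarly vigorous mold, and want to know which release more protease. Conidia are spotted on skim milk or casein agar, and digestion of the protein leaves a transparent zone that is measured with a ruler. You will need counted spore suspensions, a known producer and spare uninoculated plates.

Allow ten days, including a week in the refrigerator. A fast mold can cover agar as quickly as it clears it, so plates read directly from the incubator may understate secretion or show none. Reading sooner may fail too, because little enzyme has built up.

1. Pour plates to equal depth with one nitrogen source, since both affect clearing. Omit nitrate when weak producers matter, as it can erase their halos.
2. Spot about 1,000 conidia on each replicate plate, so that all strains start alike.
3. Incubate at 30 °C for 3 days to let enzyme accumulate. Outline and photograph each colony, so that later spreading can be detected.
4. **Transfer all plates to 4 °C for 7 days, protected from drying.** This is the essential step. The colony virtually stops, but its secreted protease keeps diffusing and digesting, carrying the halo beyond the mycelium.
5. On day 10, flood casein plates with 0.4 M trichloroacetic acid just before reading. This precipitates intact protein and ends the assay. The acid is corrosive, so wear gloves and eye protection.
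6. Measure the colony diameter C and outer clearing diameter H. Report both with the halo width, (H − C)/2, so that readers can see growth as well as clearing.
7. Verify important differences in supernatants at the relevant pH and temperature. Plates may favor mobile or cold-active enzymes and may rank strains differently from koji. A missing halo does not prove that protease is absent.

Support for these exact timings is thin, so pilot unfamiliar strains and photograph them during refrigeration. Look for fixed colony edges, clearing beyond the known producer, and opaque uninoculated agar. Shorten growth if little agar remains free, then apply one schedule to every strain. Skip the hold when halos already extend well past the colonies, and do not use it for fungi that spread at 4 °C.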